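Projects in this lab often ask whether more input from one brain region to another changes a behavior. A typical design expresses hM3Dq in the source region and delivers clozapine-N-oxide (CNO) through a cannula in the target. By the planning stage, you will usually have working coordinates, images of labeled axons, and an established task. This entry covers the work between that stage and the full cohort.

1. **Measure the direction of the effect at your synapse before committing animals to behavior.** Although hM3Dq excites cell bodies, it can suppress transmission at terminals. At rat ventromedial prefrontal inputs to basolateral amygdala, provisionally expect to lose about a third of the evoked current. That estimate rests on sparse slice evidence, labs differ, and it may not hold elsewhere or in vivo.

2. Co-express channelrhodopsin and hM3Dq, allowing about six weeks for them to reach the axons. Prepare channelrhodopsin-only animals to reveal drug effects unrelated to the receptor.

3. Cut slices that exclude the source cell bodies, so that their excitation cannot contribute. Record excitatory currents at −70 mV with picrotoxin to block fast inhibition. Aim for submaximal responses near 100 pA, which can move either way. Staining for c-Fos is no substitute because it does not measure release.

4. Give two light pulses 50 ms apart every 30 seconds. Collect five stable baseline minutes to exclude drift, add 10 μM CNO, and average the last five minutes.

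5. Calculate 100 × (CNO − baseline)/baseline. Use a two-sided test because either sign is plausible.

6. Divide the second amplitude by the first. A smaller first response with a higher ratio points to reduced release. Confirm that both measures hold steady in controls.

7. Compare drug-free ratios between groups, since expression alone might alter release, although this is unproven.

8. Treat the manipulation as activation only if transmission increases. Otherwise, consider stimulating terminals optogenetically or activating retrogradely targeted cell bodies. Each needs its own validation and may recruit collaterals.

9. In behavior, test receptor and control animals with both CNO and vehicle to separate drug and expression effects. Track locomotion, because altered movement can distort task scores.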